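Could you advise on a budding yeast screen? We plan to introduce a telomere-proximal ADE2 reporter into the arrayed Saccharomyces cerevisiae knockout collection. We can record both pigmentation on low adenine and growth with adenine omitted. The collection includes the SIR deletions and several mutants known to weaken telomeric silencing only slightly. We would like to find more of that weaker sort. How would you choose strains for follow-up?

Record both readouts and let your known mutants choose between them before you commit to the pink colonies.

With centromeric ade6+ in fission yeast, the two find strong defects about equally well, but intermediate growth is richer in known silencing genes than intermediate colour. Choosing by colour there lengthens the list without adding known genes. This isn't established for your organism or reporter site, so check it as follows.

1. Pin four colonies per strain. Include wild type, a strong mutant and a mild one, and confirm that the mild one is distinguishable from wild type.
2. Grade each readout from 1, strongly derepressed, to 4, wild type.
3. In each class of each readout, divide known silencing genes by the number of strains. Look especially at the intermediate class.
4. Extend the list class by class until known genes stop appearing, making sure it captures some weak mutants.

Start from growth classes 1 and 2, switching to colour if it performs better on your plates. Accept hits once RT-qPCR shows derepression of native subtelomeric transcripts.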